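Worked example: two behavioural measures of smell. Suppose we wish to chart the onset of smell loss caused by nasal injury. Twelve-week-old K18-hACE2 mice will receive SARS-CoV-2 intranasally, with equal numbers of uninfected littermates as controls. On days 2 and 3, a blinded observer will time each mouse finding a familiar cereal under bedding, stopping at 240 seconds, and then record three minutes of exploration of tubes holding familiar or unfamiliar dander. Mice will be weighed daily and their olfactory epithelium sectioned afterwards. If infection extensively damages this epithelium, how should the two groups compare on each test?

Both tasks depend on a working olfactory epithelium. A mouse must follow an odour to locate hidden cereal, and it must tell two danders apart to favour the new one. Extensive damage to the supporting cells, and to the neuronal cilia they maintain, should impair both abilities.

Could brain infection, which this transgene permits, cause the failures instead? It would have to be advanced enough to disturb movement or motivation at the time of testing. Substantial brain infection and marked illness usually develop from roughly day 4 or 5 onward, whereas nasal injury is present by day 2. Testing on days 2 and 3 therefore comes early enough, and the daily weights will help reveal any mouse that sickens sooner.

Controls should uncover the cereal quickly, often within roughly a minute, and spend more time at the unfamiliar dander. Infected mice should take considerably longer to find the food, with some reaching the 240-second limit, and should show little or no preference between the two tubes.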